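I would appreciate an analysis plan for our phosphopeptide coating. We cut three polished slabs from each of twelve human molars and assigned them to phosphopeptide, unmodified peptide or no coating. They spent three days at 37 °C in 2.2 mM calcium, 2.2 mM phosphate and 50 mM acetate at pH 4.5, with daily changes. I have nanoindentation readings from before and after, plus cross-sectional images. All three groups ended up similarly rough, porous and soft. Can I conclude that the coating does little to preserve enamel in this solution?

Data like these arise when acid enters enamel and dissolves part of its crystals, leaving a porous structure that yields more easily to the indenter. The dissolved calcium and phosphate moderate the attack, and a protective film would slow it further.

Similar results on coated and bare enamel can mislead when the bath is strongly supersaturated, because mineral probably precipitates on its own and hides the coating's influence. Your bath is at pH 4.5, where those concentrations are undersaturated with respect to hydroxyapatite. It will not bury the slabs in precipitate, so the ordinary comparison applies and you can use the data you have.

1. Average the valid indents on each slab at each time, making sure that the load and hydration were the same throughout. Repeated indents on one slab are not independent specimens.

2. Calculate each slab's percentage hardness loss as 100 × (before − after)/before.

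3. Within each molar, subtract the phosphopeptide slab's loss from the uncoated slab's loss. A positive difference indicates protection. Do the same against the unmodified peptide as a secondary comparison.

4. Plot the twelve differences. If they are reasonably symmetric without extreme values, give their mean with a 95% confidence interval, which is mean ± 2.20 × SD/√12, using the standard deviation of the differences.

5. Measure lesion depth on the cross-sections with the group labels hidden, and analyze those values with the same pairing.

6. Compare the intervals with the smallest benefit you would consider useful. If they exclude that benefit, conclude that the coating offered no worthwhile protection. If they span both zero and a useful benefit, call the result inconclusive.

State the pH and exposure time with your conclusion, since it describes resistance to this particular acid challenge.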